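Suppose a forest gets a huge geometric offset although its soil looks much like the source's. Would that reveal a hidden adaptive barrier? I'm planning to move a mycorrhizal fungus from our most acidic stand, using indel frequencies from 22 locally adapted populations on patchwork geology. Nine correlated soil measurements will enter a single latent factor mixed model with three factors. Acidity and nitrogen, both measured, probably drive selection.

Consider where a large score can come from when few samples support many related predictors. The fit can give one predictor a big positive coefficient and its partner a big negative one. These nearly cancel in the original data, but stop cancelling at a new point where the two are slightly out of step. Squaring then makes an error of either sign look like a large effect.

With 22 populations and nine soil measurements, your surprising forest might be just such a point. You would announce a barrier and abandon usable habitat. This is probably why joint offsets can rank poorly in patchy landscapes, although the evidence concerns simulated SNPs, and fungal indels need their own check.

Since your list likely contains the drivers, estimate effects with nine single-variable models, accepting some double-counting in exchange for steadier coefficients. Use standardized measurements and join the results into a matrix B, with L indel rows and nine columns. For the scaled soil differences d, calculate dᵀBᵀBd/L. Rerun both versions, dropping each population in turn. If noise is responsible, the forest's stacked score should be less exceptional, although its joint score may stay high in every rerun. Report any disagreement as uncertainty, and take your working ranking from the stacked fits.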